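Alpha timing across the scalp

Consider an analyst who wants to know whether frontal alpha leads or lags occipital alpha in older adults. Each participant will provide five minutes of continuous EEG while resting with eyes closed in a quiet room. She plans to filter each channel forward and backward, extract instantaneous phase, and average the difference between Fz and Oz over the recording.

Forward and backward filtering has zero phase delay, at the price of mixing earlier and later samples into each estimate. That price matters shortly after a stimulus. When loud sounds arrive at opposite alpha phases, for example, this filtering shows the conditions nearly in phase some 60 ms later, although an estimate restricted to past samples shows them nearly opposite. Such experiments call for both estimates.

A resting recording contains no stimulus, and the analyst has no need to distinguish activity before an event from activity after it. Samples on both sides of each moment belong to the ongoing activity she wants to describe. The standard procedure is therefore appropriate.

First, choose a reference and use it for everyone, since the reference affects phase differences between electrodes. Mark stretches containing movement, eye artifacts or drowsiness.

Second, locate each participant's alpha peak and design a band-pass around it, such as 7.5 to 12.5 Hz for a 10 Hz peak. Apply the identical filter forward and backward to both continuous channels.

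Third, take the Hilbert transform and extract the angle of each analytic signal. Discard the marked stretches and the ends of the recording, with a margin long enough for filter ringing to die away. Omit periods when alpha is too weak to have a meaningful phase.

Fourth, form the difference d(t) = φFz(t) − φOz(t) and average exp(i d(t)) over the retained samples. The angle of this average is the mean phase difference, with positive values indicating a frontal lead, and its length measures consistency. At 10 Hz, 36° corresponds to 10 ms. Differences near 0° or 180° can reflect one source seen at both electrodes, so inspect the imaginary part of coherency before interpreting a delay.

Finally, summarize the participants' angles with circular statistics. The analyst should proceed with her zero-phase pipeline as planned.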